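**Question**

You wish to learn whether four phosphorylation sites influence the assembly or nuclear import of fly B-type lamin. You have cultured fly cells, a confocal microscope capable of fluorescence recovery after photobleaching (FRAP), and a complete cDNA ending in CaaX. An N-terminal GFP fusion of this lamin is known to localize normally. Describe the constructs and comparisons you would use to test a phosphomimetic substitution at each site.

**Model answer**

GFP might be feared to disrupt targeting, but the fusion is known to localize normally. The harder issue is that a microscope reports a final state, which more than one process may produce. If a substitute process maintains that state, failure of the intended one goes unnoticed.

Phosphoserine incorporation in bacteria shows the trap. Without the termination factor RF1, ordinary amino acids can enter the stop codon meant for phosphoserine, so abundant protein is made even when incorporation largely fails.

Here the reassuring output is a rim that recovers slowly. Polymerization can produce it, but the CaaX motif is farnesylated, and membrane attachment can imitate it. Simply mutating the cDNA risks classing an important site as inert.

The design must allow for the farnesyl anchor hiding an assembly or import defect from localization and FRAP simultaneously. I would build ten constructs: wild type and four mutants, each with intact CaaX and with its cysteine replaced by serine. Using one cell line and similar expression, I would score about 200 cells per construct at 24 and 48 hours. I would bleach rim, nucleoplasm and cytoplasm separately. Since anchor removal itself weakens rim targeting, every mutant would be compared with its matching wild type, in both backgrounds, before I reported no detectable effect.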